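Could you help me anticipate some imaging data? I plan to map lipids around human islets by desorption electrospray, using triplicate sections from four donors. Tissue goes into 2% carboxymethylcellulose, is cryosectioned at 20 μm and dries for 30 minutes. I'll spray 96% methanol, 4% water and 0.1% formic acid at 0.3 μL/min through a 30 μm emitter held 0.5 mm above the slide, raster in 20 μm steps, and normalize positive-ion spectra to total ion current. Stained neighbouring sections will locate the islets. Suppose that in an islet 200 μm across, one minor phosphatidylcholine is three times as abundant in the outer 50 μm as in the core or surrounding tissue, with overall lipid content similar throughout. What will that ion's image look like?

Let's draw a bright band 50 μm wide around a dim core 100 μm across. Suppose we instead get a filled disc in every section from every donor, neatly matching the stains. What could those checks have missed? The spray footprint, because 20 μm steps set pixel size, while the area being extracted sets resolution.

To fill that core, we would need blur approaching 100 μm. Conventional sprays can be that broad, but we have a very low flow of volatile solvent from a fine emitter close to the slide. A rough estimate is a few tens of micrometres. Even 50 μm of blur leaves the rim about 2.5 times background and the core near baseline, so this failure is unlikely.

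Could normalization distort the pattern? Total ion current would have to rise about threefold in the rim to erase it. With similar lipid content throughout and a minor species changing, we have little reason to expect that.

We should therefore see a bright ring about 200 μm across and two to three pixels thick, with softened edges, roughly two to three times as intense as the core and surrounding tissue. Only sections grazing the islet's cap should show a smaller filled spot.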